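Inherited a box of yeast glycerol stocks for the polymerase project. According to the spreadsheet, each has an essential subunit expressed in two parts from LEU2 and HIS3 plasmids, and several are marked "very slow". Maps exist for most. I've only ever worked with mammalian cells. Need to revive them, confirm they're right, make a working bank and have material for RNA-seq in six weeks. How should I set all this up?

Revive on selective medium, bank early and keep passages few, because slow strains are readily overtaken by suppressors or by recombinants that rejoin the gene. Select for both plasmids in every plate and culture, however slow the growth. Rich medium (YPD) looks safe because both parts are essential, but a rejoined gene makes one plasmid dispensable, and such cells can spread overnight.

1. Now, check the maps for overlap between the halves, which allows that recombination. Find a matched full-length control with the same markers, and book sequencing.
2. In week one, scrape each stock without thawing onto synthetic medium lacking leucine and histidine. Incubate at 30°C (25°C if temperature sensitive) for three to seven days. Pick three typical colonies, avoiding unusually large ones.
3. In week two, grow these selectively and freeze in 15% glycerol at −80°C as master and working vials. No controlled cooling is needed.
4. In weeks two and three, confirm the chromosomal deletion by PCR, and check for a rejoined gene by PCR and western. Recover unmapped plasmids through E. coli for sequencing, and measure doubling times.
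5. In week four, grow three or four replicates, control included, in selective medium at 200 rpm, with flasks one-fifth full. Harvest 10 mL at OD600 0.5 to 0.8 and snap freeze, keeping a spare pellet to recheck for rejoining, since some recombinants could keep both markers.
6. In week five, extract by bead beating or hot acid phenol, since mammalian lysis won't break the wall, then treat with DNase.

That leaves a week spare. Polymerase defects can shift all transcripts together, so consider spiking in S. pombe cells before extraction.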